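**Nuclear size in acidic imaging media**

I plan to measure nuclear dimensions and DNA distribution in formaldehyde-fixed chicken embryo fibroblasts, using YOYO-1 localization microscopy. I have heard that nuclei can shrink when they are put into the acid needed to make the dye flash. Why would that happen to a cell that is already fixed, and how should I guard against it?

**Cause.** The reason is unknown. What is clear is that formaldehyde does not prevent it and that speed matters. Fixed human nuclei lose around 40% of their volume within ten minutes in pH 3.6 water, and a buffer that turns acidic over hours distorts them much less than one applied already acidic.

**Prevention.** Seal stained cells in newly mixed PBS containing glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10% w/v). Image after three to five hours, as the pH nears 3.7. Expect better localization data as well, although this may come from the enzyme removing oxygen.

**Verification.** The size effect and its remedy are established for HeLa at confocal resolution, so chicken cells need checking. Label with 10 µM EdU for 12 minutes and attach a spectrally distinct dye after fixation. Compare volumes and nearest-neighbor focus distances in confocal stacks of the same nuclei, in plain PBS and then after acidification. Missing about a tenth of the foci inflates spacing and can conceal contraction.

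**Action.** Adopt gradual acidification, and include this check in your first session.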